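A brain imager would naturally assume that the fluid around the brain contributes nothing to a blood-flow scan. Yet tagged water enters it, and software that fixes its contribution at zero inflates the flow in neighbouring tissue.

Appetite researchers divide a rat's pause after eating by meal size, implicitly setting the baseline pause to zero. Small meals then look disproportionately filling. Both calculations push what they ignore into what they report.

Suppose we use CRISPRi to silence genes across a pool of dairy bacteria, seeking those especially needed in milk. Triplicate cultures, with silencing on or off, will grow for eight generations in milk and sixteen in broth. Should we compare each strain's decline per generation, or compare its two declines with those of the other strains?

Generations are this experiment's meal size. Dividing by them presumes steady decline on a logarithmic scale, and departures probably end up as an effect of milk, much as fluid signal becomes blood flow. A strain that bottoms out early seems twice as impaired in milk. Slow silencing errs oppositely.

Take the second route. Plot broth against milk log2 fold changes, and unless they follow a straight line of slope two, correct them. Add the culture's generations to each to estimate strain doublings. Align these across silenced samples using cyclic LOESS, a curve-based adjustment, then restore counts and test whether silencing interacts with medium. Confirm hits individually, since alignment can erase real library-wide differences.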